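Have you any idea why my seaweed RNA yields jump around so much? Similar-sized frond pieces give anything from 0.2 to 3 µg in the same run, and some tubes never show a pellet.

My first suspect is losing pellets during precipitation or washing. A few micrograms of RNA is often invisible and slides out easily, so an empty-looking tube doesn't mean the extraction failed. I would work through the causes in this order.

1. To prevent pellet loss, add about 20 µg of glycogen to alcohol precipitations, preferably the dyed kind. Spin at 12,000 g or more for 30 minutes at 4 °C with the hinges outward. Pipette off the liquid, respin after the 75% ethanol wash, and air-dry only briefly.
2. Uneven grinding leaves RNA inside tough fragments. Grind to a flour under liquid nitrogen and add buffer before it thaws.
3. Similar-sized pieces can differ greatly in RNA content. Use the same young region each time, blotted and weighed.
4. Polysaccharides can trap RNA and distort absorbance readings. If lysates are slimy, double the buffer, and measure by Qubit.

To tell these apart, split one well-mixed lysate across four tubes, and also extract four weighed portions of one frozen powder. Scatter in the split lysate points to recovery or measurement, while scatter only among the powder portions points to lysis. If both are consistent, blame the pieces or their grinding. Keep the supernatants until you have quantified everything, and if pellets remain unreliable, replace the final precipitation with a cleanup column. If yours is an agar-producing red, such as Gracilaria or Gelidium, try guanidine lysis followed directly by a silica column, which avoids pellets and often recovers more than CTAB/LiCl.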